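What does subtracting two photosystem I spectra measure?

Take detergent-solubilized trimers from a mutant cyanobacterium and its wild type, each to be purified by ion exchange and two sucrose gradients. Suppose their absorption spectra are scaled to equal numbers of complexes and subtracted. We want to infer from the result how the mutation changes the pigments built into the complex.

Absorbances add, and hydrophobic carotenoid can accompany solubilized complexes. Therefore, for mutant minus wild type:

ΔA = ΔA(integral) + Δ(loose carotenoid amount) × carotenoid spectrum.

A wild-type surplus makes the second term negative at 350–520 nm, imitating pigment loss, while contributing nothing in the red. Subtraction cannot distinguish the terms, so separate them physically. For Synechocystis wild-type and Red_a trimers, another gradient largely removes that term and barely changes the red difference; elsewhere, treat the term as possible. Run both samples through one more gentle 10–30% sucrose gradient, subtract again, and assign only surviving features to integral pigments.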